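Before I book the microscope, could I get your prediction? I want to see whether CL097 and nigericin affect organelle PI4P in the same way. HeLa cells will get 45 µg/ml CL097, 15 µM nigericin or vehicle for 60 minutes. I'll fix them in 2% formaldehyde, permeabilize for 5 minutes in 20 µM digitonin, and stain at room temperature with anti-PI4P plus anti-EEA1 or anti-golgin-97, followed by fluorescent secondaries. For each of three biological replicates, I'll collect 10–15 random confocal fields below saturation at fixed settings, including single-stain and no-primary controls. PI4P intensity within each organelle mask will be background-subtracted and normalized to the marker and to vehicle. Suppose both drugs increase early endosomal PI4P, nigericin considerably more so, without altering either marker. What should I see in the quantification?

My first question is whether the antibody will see the right PI4P, since formaldehyde doesn't fix lipids well and permeabilization determines which pools survive. To erase or reverse the result, the procedure would have to strip endosomal PI4P or expose it very differently between treatments. But 2% formaldehyde followed by brief, mild digitonin at room temperature is well suited to internal PI4P. It opens the cholesterol-rich plasma membrane while largely sparing organelles, and the headgroup faces the cytosol, where the antibody can reach it. Plasma membrane PI4P may be underrepresented, but that isn't the pool being measured.

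I also wonder about bright Golgi signal spilling into EEA1 masks, particularly if nigericin disperses the trans-Golgi network. That could inflate the ratio somewhat, but confocal sectioning and the many peripheral endosomes make it unlikely to overturn a considerable difference between drugs. With both markers unchanged, normalization shouldn't distort the order either.

I therefore expect PI4P normalized to EEA1 to be 1 for vehicle, above 1 for CL097 and clearly highest for nigericin, with more visibly PI4P-positive endosomes in the images. The fold changes won't be exact measures of lipid amount. The golgin-97 ratio needn't follow, because your supposition doesn't determine the Golgi pool. I would book the microscope.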